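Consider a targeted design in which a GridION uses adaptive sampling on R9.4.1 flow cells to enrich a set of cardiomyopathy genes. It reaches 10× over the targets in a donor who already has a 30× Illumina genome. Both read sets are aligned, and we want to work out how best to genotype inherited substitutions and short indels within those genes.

Tenfold noisy coverage leaves about five reads per allele. Nanopore repeat-length errors recur, so a few matching mistakes resemble a real allele. Meanwhile, 30× Illumina leaves little to correct. Joint error equals baseline error, minus mistakes repaired, plus mistakes introduced. Here the last term dominates, chiefly through indels, potentially tripling error despite depth-matched training. Therefore, call Illumina alone.

Taking error as 1 − F1, combining pays only when (1 − joint F1)/(1 − Illumina F1) is below one, typically with Illumina under 15× or, for SNPs, Nanopore near 30×. Findings vary, so measure this over your targets in a held-out truth sample at matching depths.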